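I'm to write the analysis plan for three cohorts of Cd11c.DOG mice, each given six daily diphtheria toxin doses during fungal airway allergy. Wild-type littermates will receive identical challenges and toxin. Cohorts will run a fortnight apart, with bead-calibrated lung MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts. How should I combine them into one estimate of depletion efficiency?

Most people would ask whether the injections themselves alter cell counts, but the littermates get the same ones, so that is covered.

I'm more concerned by the combining that happens before any statistics, inside each gate. When a measurement spans groups that respond differently, the unresponsive ones pull the apparent effect towards zero. In Fabry mice, summing kidney storage lipids makes enzyme treatments look alike, because the hydroxylated forms hardly budge while the others fall.

For me, conventional DCs are the falling forms and CD64+ inflammatory DCs are the remainder. The analogy alone would suggest a smaller drop, but in this model the remainder can rise above control levels and abolish the drop in both gates. Three cohorts could give me a precise estimate near zero for a depletion that worked.

I'll therefore estimate efficiency separately for XCR1+ cDC1s and Mgl2+ cDC2s. The panel needs XCR1, Mgl2, CD26 and CD64 from the first harvest, so that I can split CD26-high cDC2s from CD26-low CD64+ DCs. Within each cohort I'll calculate 1 − (mean transgenic count / mean littermate count) for each subset. Only then will I combine cohorts, subset by subset, showing the inflammatory DC counts beside the conventional losses and the totals.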